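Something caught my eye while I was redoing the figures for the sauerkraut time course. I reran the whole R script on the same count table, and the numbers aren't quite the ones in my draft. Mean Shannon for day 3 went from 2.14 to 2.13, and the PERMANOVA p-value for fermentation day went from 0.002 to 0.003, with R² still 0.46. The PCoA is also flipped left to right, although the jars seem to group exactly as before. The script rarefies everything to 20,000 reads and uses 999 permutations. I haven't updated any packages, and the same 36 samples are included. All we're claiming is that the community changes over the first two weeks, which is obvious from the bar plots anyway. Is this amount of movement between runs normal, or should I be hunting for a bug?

That amount of movement is normal, and there is no need to hunt for a bug. Your script has two random steps, and without a fixed seed they give slightly different answers each time.

Rarefying draws a different 20,000 reads from each sample on every run, which easily moves mean Shannon by 0.01. PERMANOVA then uses a fresh set of random permutations. With 999 of them, p-values come in steps of 0.001, so going from 0.002 to 0.003 means just one more shuffle matched or exceeded your observed statistic. The unchanged R² tells you that the effect size is stable. The direction of a PCoA axis is arbitrary, so a mirror image means exactly the same thing.

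To make the numbers repeatable, put set.seed(123), or any fixed number, immediately before the rarefaction and again before the PERMANOVA. If you use phyloseq's rarefy_even_depth, you can supply rngseed = 123 directly. Raising the permutations to 9,999 will make the p-value steadier and should take only seconds with 36 samples. If you prefer the original PCoA orientation, multiply the first axis scores by -1 before plotting, along with any arrows or taxon scores on that axis.

Then restart R and run the whole script twice, each time in a clean session. The outputs should be identical. If they aren't, look for another random step without a seed, or an object being carried over from a saved workspace. Save the rarefied table with saveRDS and keep the output of sessionInfo() alongside it, so that later changes to the figures use exactly the same data.

Update all the numbers and figures in the draft from that final run, rather than trying seeds to recover the old values, and give the rarefaction depth, permutation count and seed in the methods. Your conclusion that the community changes over the first two weeks stands as it is.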